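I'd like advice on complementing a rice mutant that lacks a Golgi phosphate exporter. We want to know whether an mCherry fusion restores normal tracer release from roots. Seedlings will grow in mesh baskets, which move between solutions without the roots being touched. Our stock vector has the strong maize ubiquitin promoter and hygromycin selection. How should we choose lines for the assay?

Leakage from handled roots is the usual concern, but your baskets take care of that.

I'd think harder about asking an abundantly made protein to behave like a scarce one. Cells may have only so much capacity to keep things in their compartments. In brain organoids, prolonged production of the messenger cAMP in the cytosol has an effect expected only from cilia, possibly because the separation is overwhelmed. Your promoter could similarly push exporter beyond the Golgi, leaving efflux high and a good fusion looking useless.

With the Arabidopsis exporter, strong overexpression can cause as much phosphate loss as deletion, probably through a faint plasma membrane pool, although growth recovers and most signal stays in the Golgi. For rice this is a suspicion, since not every Golgi transporter does it. Build native-promoter lines, choose at least two with transcript levels near wild type, and judge complementation on those, beside wild type and the mutant. Treat the ubiquitin construct as a gain-of-function test: put it into wild type, compare efflux with empty vector, and look for weak surface signal against a cell outline stain.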